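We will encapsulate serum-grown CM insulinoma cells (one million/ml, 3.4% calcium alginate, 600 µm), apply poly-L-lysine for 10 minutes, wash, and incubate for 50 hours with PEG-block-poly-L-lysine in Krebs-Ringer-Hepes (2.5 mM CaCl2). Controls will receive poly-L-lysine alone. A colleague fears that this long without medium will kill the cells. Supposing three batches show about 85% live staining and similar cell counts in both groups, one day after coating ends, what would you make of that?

Let's start with what this coating asks of the cells. Alginate and poly-L-lysine encapsulation was developed around islets, which barely divide, and the usual steps keep them in buffer only briefly. A 50-hour soak is easy on empty beads, but we have a dividing, serum-grown line going without growth factors or amino acids. Our colleague's worry is therefore reasonable. On the other hand, tumour cells can pause growth and recycle their contents, and our loading is light. A 600 µm bead holds about 0.11 µl, or roughly 110 cells, so oxygen demand and waste accumulation are small.

Could we get 85% live staining despite heavy losses? We would need most dead cells to vanish from the count. If half the original cells had died, for example, over four fifths of those would have to become undetectable. In a dish, dead cells float off and are washed away. Here they are trapped in gel behind a membrane, so we would expect many stained nuclei to remain. Reading a day after coating also gives delayed death time to show. Some cells may disintegrate, but hidden mass death is unlikely.

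Then we ask what the similar counts tell us. If our controls went straight into medium, matching them argues directly against substantial loss in buffer. If they also spent 50 hours in buffer, the match shows only that the copolymer adds no detectable harm. In that case, the evidence on starvation is the 85% itself, which is high and holds across three batches.

So we would take the result at face value: most of these encapsulated CM cells survive the 50-hour coating, with no evident penalty relative to poly-L-lysine alone. The feared killing has not appeared, and we can proceed with the same buffer and temperature. That conclusion covers short-term survival, with later growth and secretory function being separate measurements.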